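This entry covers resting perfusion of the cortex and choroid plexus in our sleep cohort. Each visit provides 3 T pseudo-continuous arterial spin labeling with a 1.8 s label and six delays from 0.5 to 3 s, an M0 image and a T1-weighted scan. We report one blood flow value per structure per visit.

1. Resample gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF) fractions into perfusion space. Verify that the plexus counts as GM, since that coefficient will represent it.

2. Fit a Buxton model with an arterial term and subtract that term, because blood in transit mimics perfusion.

3. For each delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in 5×5 kernels, where p denotes fractions and m pure signals. **Always keep CSF.** It holds labeled water, and the conventional GM/WM fit overstates cortex by about 10% and plexus by about 30%, or more at long timings.

4. Fit the kinetic model to mGM to obtain flow. For the plexus, use a region that includes adjoining CSF to capture its mixed voxels.

5. Never report mCSF as exchange. It absorbs leftover arterial signal and is unstable where fluid is scarce.

6. Rerun without CSF and confirm that estimates rise mainly near ventricles and sulci. We check because human evidence is limited and accuracy gains are shown only in simulation.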